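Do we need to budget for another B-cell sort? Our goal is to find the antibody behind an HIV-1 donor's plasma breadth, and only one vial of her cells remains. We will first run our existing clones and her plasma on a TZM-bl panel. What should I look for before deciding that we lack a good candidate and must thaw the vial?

Accepted answer: Most people would count IC50s and sort again if coverage fell far short of the plasma's. That can discard a good candidate, because an antibody can mirror plasma while topping out below half inhibition on most strains. Where curves flatten that low, call every virus by the concentration giving 20% inhibition (absolute IC20). Validate the cutoff: an irrelevant antibody should stay beneath it, and weak neutralizers should remain narrow. If a clone now covers the plasma-sensitive viruses, with low IC20s accompanying high ID50s, keep it, and save the vial while you map the plasma for other specificities.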